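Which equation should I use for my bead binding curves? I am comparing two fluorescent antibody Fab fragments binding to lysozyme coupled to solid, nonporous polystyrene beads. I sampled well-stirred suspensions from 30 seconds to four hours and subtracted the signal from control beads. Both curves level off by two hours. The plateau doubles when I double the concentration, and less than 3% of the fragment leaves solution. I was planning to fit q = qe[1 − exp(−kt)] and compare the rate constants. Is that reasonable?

**Best answer**

Yes, go ahead with that equation.

It can mislead with plastic particles when a metal or small organic molecule diffuses into the polymer. Uptake is then unusually fast while a diffusion layer develops inside the particle, and an exponential forced through zero inflates k to accommodate that burst. A Fab fragment, however, is a protein of about 50 kDa, and your beads are nonporous. It binds at the surface and cannot enter the polystyrene, so no internal diffusion layer forms. Simple reversible binding at nearly constant concentration gives just the curve you propose.

1. Express the corrected signal as bound fragment per unit mass of beads, q, calibrating each fragment separately because their labelling may differ. Count time from the moment of mixing.

2. Fit q = qe[1 − exp(−kt)] to each replicate by nonlinear least squares. Start qe at the observed plateau and k at 0.693 divided by the time taken to reach half of it.

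3. Plot the residuals against time, as you would for any fit, and check that they scatter around zero.

4. Report k and qe for each fragment, along with the ratio of the two rate constants. Take the uncertainty from independent replicates.

5. If you also want uptake constants, calculate K = qe/Cw, with the solution concentration Cw also expressed per unit mass, and then ku = K·k. In your linear concentration range, k approximates the release constant. Compare k, K and ku separately, because the fragment that equilibrates sooner need not bind more strongly.

Your design already meets the other requirements. The plateau pins down qe, its proportionality to concentration shows that the sites are far from saturated, and a 3% loss from solution is small enough to ignore.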